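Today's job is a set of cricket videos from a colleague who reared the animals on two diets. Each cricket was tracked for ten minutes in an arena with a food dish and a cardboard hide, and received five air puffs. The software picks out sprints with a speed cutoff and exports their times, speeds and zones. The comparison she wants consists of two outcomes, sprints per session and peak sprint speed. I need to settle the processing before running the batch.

Does it matter that the cutoff trims the slow ends off each run? It would if I were using the zone column to say where the crickets traveled. A run from dish to hide might exceed the cutoff only near the hide, and I would need roughly a second of track on both sides to see the trip.

Her outcomes, though, are a count and a peak speed. Neither depends on where a run began or ended, and the fastest moment already lies inside the detected sprint. I can use the ordinary bouts without extending them.

I will merge fragments that belong to one run, checking the allowed gap against a few videos so that a stumble is not counted as two sprints. I will also remove tracking jumps, which could pass for very high speeds. With identical settings for both diets, I will count sprints per session and take the maximum speed of each. Then I will compare diets, treating the cricket as the unit of replication, and send her both estimates with intervals.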